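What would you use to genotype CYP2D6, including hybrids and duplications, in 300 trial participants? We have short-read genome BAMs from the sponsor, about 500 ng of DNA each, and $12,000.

I'd use Cyrius on the existing BAMs and spend the money on confirming difficult samples. It was built for CYP2D6 in short-read genomes and handles deletions, duplications and the common CYP2D7 hybrids, so most participants should need no bench work.

1. Check that the BAMs are complete genomes at about 30x, and confirm the build. Cyrius uses depth elsewhere in the genome for normalisation, so regional extracts won't do. If no-calls are common, check coverage and whether reads went to alternate chromosome 22 contigs, and realign without those if necessary.

2. Run Aldy or StellarPGx on all 300 as a second caller. Harmonise allele definitions against PharmVar before comparing, since some disagreements are only naming differences. Include a few public genomes with GeT-RM consensus genotypes.

3. Take no-calls, disagreements and ambiguous structures to the bench, along with about 20 confident calls covering different structures. I'd plan for 50 to 60 samples. Measure copy number at the 5′ end or intron 2, intron 6 and exon 9, since unequal counts reveal hybrids. Droplet PCR takes about 20 ng per well. TaqMan qPCR in quadruplicate at 10 ng per well also works, but is less decisive above three copies.

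4. Send unresolved samples for long-range PCR and PacBio or Nanopore sequencing, with reactions specific for duplications and hybrids. Reserve about 200 ng each and check integrity first. Prioritise cases where knowing which allele is duplicated changes the phenotype, such as `*1x2/*4` versus `*1/*4x2`.

5. Convert diplotypes to activity scores using the current CPIC tables, record the versions, and leave unresolved cases as indeterminate.

I'd provisionally allow $4,000 for copy number assays, $5,000 for long reads and $3,000 for reference DNA and repeats, subject to quotes. If the genomes prove too shallow, long amplicon sequencing of everyone is the fallback. If results will guide dosing or eligibility, use a validated assay in an accredited clinical laboratory, and agree that with the sponsor before using any DNA.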